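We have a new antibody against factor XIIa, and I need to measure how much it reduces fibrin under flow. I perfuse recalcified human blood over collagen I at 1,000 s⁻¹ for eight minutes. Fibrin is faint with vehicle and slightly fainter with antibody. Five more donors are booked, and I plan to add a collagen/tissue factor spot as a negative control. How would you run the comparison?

Make collagen/tissue factor your primary test surface. Collagen alone leaves little fibrin to inhibit, whereas fibrin on immobilised tissue factor can remain partly XIIa-dependent, so your antibody may remove more there. That alone would not indicate an off-target effect.

Titrate the coating until vehicle fibrin accumulates mainly between four and eight minutes. For each donor, calculate vehicle minus antibody coverage on both surfaces, then compare these absolute differences and report baselines.

Findings vary between laboratories, so check with corn trypsin inhibitor (40 µg/mL at collection). If it does nothing, adjust tissue factor before judging the antibody.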